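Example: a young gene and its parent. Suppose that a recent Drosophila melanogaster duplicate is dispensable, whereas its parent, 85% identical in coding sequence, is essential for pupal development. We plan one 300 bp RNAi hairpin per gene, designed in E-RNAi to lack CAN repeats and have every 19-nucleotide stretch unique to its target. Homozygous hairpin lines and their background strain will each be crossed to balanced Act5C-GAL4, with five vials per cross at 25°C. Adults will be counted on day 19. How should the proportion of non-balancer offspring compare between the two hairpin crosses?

I start with the cross itself. Every offspring inherits one hairpin copy, and half receive Act5C-GAL4 while half receive the balancer. Harmless knockdown should therefore leave about 50% non-balancer adults, perhaps slightly more because balancer flies are less fit.

My main concern is that the young gene's hairpin could also silence the parent. At 85% identity, 300 bp contains about 45 differences, or three per siRNA. The design excludes perfect 19-nucleotide matches, but some mismatches are tolerated. With scattered differences, roughly 15% of the 280 or so windows would have only one mismatch, and many of those would cleave poorly because it falls in the seed or near the cleavage site. I would guess that the parent sees roughly a tenth of the effective dose. In a simple saturating model, a dose that removes 80–90% of the intended transcript would then remove 30–50% of the parent's. Most essential genes tolerate losing half their product, so lethality would need unusual dosage sensitivity or a cluster of near matches. That is possible, but it is not the likeliest outcome.

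I also wonder whether day 19 lets in a second generation. At 25°C, the first adults emerge around day 10, and their offspring need about another ten days after mating. The count falls just before that, while leaving ample time for delayed flies, so I would simply avoid letting it slip.

I expect the young gene's hairpin cross to give about 50% non-balancer adults, matching the background cross. The parent's hairpin cross should give far fewer, approaching zero if knockdown is strong, with the missing flies dying as pupae. If the young gene's cross unexpectedly showed lethality, I would measure the parent transcript before calling the duplicate essential.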